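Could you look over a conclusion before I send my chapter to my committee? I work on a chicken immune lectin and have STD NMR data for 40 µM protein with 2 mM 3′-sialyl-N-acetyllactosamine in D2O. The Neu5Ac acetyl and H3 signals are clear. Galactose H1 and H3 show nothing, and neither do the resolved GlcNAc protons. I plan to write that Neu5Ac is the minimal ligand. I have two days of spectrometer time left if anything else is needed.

Use those days to test Neu5Ac without its neighbour and in a different linkage, because your sentence depends on those results.

Your spectrum shows which nonexchangeable protons approach the protein. It does not directly show hydroxyl hydrogen bonds, and galactose contacts around O4 and C6 would be reported in a badly crowded region. Galactose could thus furnish close to a third of the interface with H1 and H3 both blank, although position 3 carries the linkage. This can happen, but there is too little evidence to say how often.

1. Reprocess your data as STD = (Ioff − Ion)/Ioff, where Ioff is the reference intensity and Ion is the intensity with the protein saturated. Label overlapped protons as undetermined.
2. Run the decisive comparison of your parent glycan, 6′-sialyl-N-acetyllactosamine and 2-O-methyl-α-Neu5Ac. Keep 40 µM protein and 2 mM ligand, with 2 s saturation at 285 K throughout. Free Neu5Ac is a poor substitute because it is mostly the β anomer.
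3. If you like, combine the two isomers so that the parent proves the protein is active in that tube. Their equatorial Neu5Ac H3 resonances tell them apart. Repeat any silent isomer by itself, in case it was outcompeted.
4. Read the three results as a set. If everything binds, your sentence stands, although the affinities may differ. If the parent alone binds, galactose and the α2,3 linkage probably matter. Loss of just the isomer suggests steric obstruction, while loss of just the glycoside suggests additional contacts available with either linkage.
5. Back up the answer with competition, affinity measurements or a structure of the complex. Loss of signals with a folded mutant whose site is blocked would support specificity.

In the chapter, describe any negative as “no detectable binding at 2 mM”. A tight ligand that leaves slowly can also give no STD, and excluding that takes another assay.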